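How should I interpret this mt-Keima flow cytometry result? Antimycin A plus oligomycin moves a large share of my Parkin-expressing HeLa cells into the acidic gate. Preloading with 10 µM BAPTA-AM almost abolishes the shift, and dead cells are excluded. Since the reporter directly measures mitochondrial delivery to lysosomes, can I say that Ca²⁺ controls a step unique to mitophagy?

Not yet. Keima reaches lysosomes through the common autophagy machinery, which 10 µM BAPTA-AM can suppress, so either explanation would empty your gate.

Prepare sister wells with vehicle or 2.5, 5 or 10 µM chelator, with and without your inducers. Blot each with and without bafilomycin A1 (200 nM, about 2 h). After normalization, the extra LC3-II that bafilomycin traps measures flux. Repeat the cytometry at a concentration that keeps flux near vehicle. A reduced shift there supports specificity, whereas inhibition confined to flux-suppressing doses cannot establish it.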